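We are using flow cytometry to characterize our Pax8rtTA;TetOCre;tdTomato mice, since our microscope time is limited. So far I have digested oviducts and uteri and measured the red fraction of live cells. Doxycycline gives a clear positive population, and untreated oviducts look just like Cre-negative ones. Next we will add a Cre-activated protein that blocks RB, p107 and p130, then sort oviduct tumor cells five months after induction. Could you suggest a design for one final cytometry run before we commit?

Build the run around thymic epithelium from untreated animals. Your driver can recombine there without doxycycline, however negative the oviduct plots look. Blocking all three RB proteins makes those cells multiply, and the enlarged thymus could fatally restrict breathing months before your sort.

Start by widening the tissue panel to include anywhere the driver is expressed, is known to leak, or could cause disease with your allele. For you, that puts thymus, oviduct and ovary ahead of uterus and kidney.

Use roughly six never-treated females and six age-matched females given 2 mg/mL doxycycline in drinking water for two weeks. Harvest the same panel from each, and include a Cre-negative sample to set the tdTomato gate.

Digest the thymus enzymatically, since simply mashing it through a strainer releases mostly thymocytes. Gate live, single, CD45-negative, EpCAM-positive cells, then calculate:

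Percent recombined = 100 × tdTomato-positive events in that gate ÷ all events in that gate.

Your current denominator of all live cells would bury even heavy epithelial labeling under thymocytes. Acquire plenty of events, and confirm on keratin-stained sections if recovery is poor. Sections are also the easier way to inspect the ovarian surface.

Read the tissues independently. I would anticipate red oviduct cells only with treatment, no ovarian surface signal, and red thymic epithelium either way. The published basis is narrow, so the extent in your mice is an open question.

If that gate contains labeled cells, breed a small batch with the real inhibitor, however ordinary the reporter thymi looked. Keep some off doxycycline, check everyone's breathing, and compare thymic mass and histology with Cre-negative littermates out to five months.

Should the thymus enlarge, cutting the dose will achieve nothing. Sort earlier lesions, validate an Ovgp1-based driver, or recombine oviduct organoids in vitro and implant them in the ovarian fat pad.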